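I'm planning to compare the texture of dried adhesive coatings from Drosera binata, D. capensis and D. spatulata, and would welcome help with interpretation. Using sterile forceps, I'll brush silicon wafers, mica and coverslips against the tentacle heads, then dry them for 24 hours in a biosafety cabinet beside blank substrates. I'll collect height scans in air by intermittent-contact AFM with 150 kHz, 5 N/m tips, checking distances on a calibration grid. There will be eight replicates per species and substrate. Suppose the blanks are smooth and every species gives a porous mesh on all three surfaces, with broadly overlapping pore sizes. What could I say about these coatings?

Let's follow the glue from the tentacle to the height map. We start with a droplet that is mostly water and polysaccharide, and brushing transfers some of it to the substrate. We might leave a fraction behind, pick up cell debris or stretch the material into threads. That could alter local thickness and pore shape, but debris would give scattered lumps and brushing would tend to give aligned streaks. Neither is a likely source of a mesh that recurs in every species, and the smooth blanks argue against the substrates or cabinet dust.

Next the water leaves, while the polymer, salts and small sugars stay. Chains can bundle, and the film can shrink or pull back into holes, so drying may well create the pores. That would matter greatly if we were describing the wet glue, but our question is about dried coatings, and drying is part of making them. Seeing the mesh on mica, silicon and glass also makes a quirk of one surface unlikely.

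Finally, the tip turns the surface into numbers. Its width broadens strands and narrows pores, and the calibration grid doesn't remove that effect. A tip radius of roughly 10 nm matters for pores a few tens of nanometres wide, but much less for larger ones. It could blur fine differences between species, though it would hardly invent the same mesh on every coating while leaving the blanks smooth.

So we can say that all three species' secretions form porous, mesh-like coatings when deposited and air-dried this way, on all three substrates, with broadly similar apparent pore sizes. We should report the size distributions and imaging humidity, remembering that overlap leaves room for modest species differences. That is a sound description of dried surface texture, while hydrated structure, chemistry and adhesive strength would each need their own measurements.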